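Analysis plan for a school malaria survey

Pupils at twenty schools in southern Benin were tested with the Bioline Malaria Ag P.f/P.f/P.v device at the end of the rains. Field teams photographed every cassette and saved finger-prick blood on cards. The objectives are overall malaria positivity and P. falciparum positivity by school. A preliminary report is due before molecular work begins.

A quick tally of every "P.f" band could overstate falciparum, because P. malariae and P. ovale apparently tend to produce the falciparum pLDH band and no other.

We will therefore classify that pattern as "positive, species unresolved" from the preliminary report onward. It will contribute to overall positivity, and enter the main falciparum estimate only after confirmation by four-species PCR. A sensitivity analysis will show the effect of including it. Evidence from different laboratories is inconsistent, and low-density infections may cross-react less, so we will cross-tabulate photographed bands against PCR species.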